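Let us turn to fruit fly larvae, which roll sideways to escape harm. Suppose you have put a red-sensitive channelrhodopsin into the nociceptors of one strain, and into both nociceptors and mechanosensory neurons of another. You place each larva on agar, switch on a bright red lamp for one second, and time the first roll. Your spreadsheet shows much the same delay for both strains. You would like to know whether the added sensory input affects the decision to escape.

Those delays arise from a circuit whose labeled inputs were all switched on at once. Such a jolt can swamp interactions that matter when activity builds gradually. You chose a time course when you flipped that switch, and your conclusion applies only to that choice.

So keep the flash and add a ramp. Raise intensity linearly from zero over fifteen seconds, stopping when the larva rolls. Pick a slope that gets the quicker strain rolling within a second or two, and use it for both. Aim for at least seven ramps per larva, counterbalanced with flashes and separated by two minutes or more.

Why repeat within a larva? Because the difference may lie in reliability. Give every animal two scores, its median delay and its standard deviation divided by its mean, and compare strains on both. Keep failures to roll as censored observations.

We are borrowing from sparse mouse evidence, so separation is not guaranteed. Pilot the timings, look for drift over trials, and use opsin-free larvae to check responses to the lamp itself.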